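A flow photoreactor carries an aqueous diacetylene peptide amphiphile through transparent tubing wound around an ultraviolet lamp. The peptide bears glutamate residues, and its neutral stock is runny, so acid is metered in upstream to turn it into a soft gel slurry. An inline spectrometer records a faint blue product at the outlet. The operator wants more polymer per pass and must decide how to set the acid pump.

Begin with the acid off and a salt-free feed at pH 7. A runny feed can already contain reactive fibers. Neutralizing their charge strengthens association but can reduce polymerization, apparently because diacetylenes need a particular packing geometry. Run feeds at pH 5, 7 and 9, holding concentration near 5 mM and residence time constant. Integrate outlet absorbance from 400 to 700 nm, subtract each feed's lamp-off reading, and refine around the highest value. The neutral starting point rests on one molecule, so let the spectrometer decide the final pump setting.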